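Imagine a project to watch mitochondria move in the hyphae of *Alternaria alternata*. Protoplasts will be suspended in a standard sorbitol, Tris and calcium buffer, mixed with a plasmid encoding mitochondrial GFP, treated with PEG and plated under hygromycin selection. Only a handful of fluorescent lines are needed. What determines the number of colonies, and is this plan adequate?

A selected colony requires a protoplast to survive treatment, acquire working DNA and regrow. Thus, transformants = protoplasts × fraction surviving × fraction of survivors transformed × fraction of those regenerating. A regeneration assay omits DNA acquisition, so buffers must be judged by the final count.

By that count, sorbitol and sucrose at 200 g/L fail in *Ilyonectria robusta* and *I. vredehoekensis*, where mannitol with 40% PEG4000 works. Here the fungus is *A. alternata*, which transforms well in either customary sugar. Use the sorbitol buffer as planned, alongside a no-DNA control.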